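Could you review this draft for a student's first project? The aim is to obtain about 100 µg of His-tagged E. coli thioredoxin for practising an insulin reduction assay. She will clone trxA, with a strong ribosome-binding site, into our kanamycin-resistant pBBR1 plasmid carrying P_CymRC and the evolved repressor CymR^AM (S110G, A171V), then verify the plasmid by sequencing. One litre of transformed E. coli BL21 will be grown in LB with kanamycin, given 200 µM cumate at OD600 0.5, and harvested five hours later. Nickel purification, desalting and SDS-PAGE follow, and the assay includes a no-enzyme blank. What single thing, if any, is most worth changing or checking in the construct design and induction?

The most plausible way for this to disappoint is low expression, since pBBR1 has a modest copy number and you are not using a T7 system. Your target is very small, though. A litre of LB culture should contain a few hundred milligrams of total protein, so even if thioredoxin made up only 0.5% of that and she lost half during purification, she would recover several times the 100 µg she needs. A strong ribosome-binding site and five hours of induction should comfortably achieve this for a small, very soluble protein in its native host.

The next question is whether the switch will work. As I recall, CymR^AM was evolved for tight, strong induction by cumate in E. coli and is close to fully induced at around 100 µM, so 200 µM is sensible. Cumate enters without a dedicated transporter being supplied, and the promoter uses the host RNA polymerase, so plain BL21 is suitable. Any leakiness is of little consequence because thioredoxin is well tolerated.

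A missing or out-of-frame His tag would defeat the purification, but her sequencing will reveal that before she grows the culture. Terminal tags are generally compatible with thioredoxin activity. Host thioredoxin lacks the tag and should mostly wash through the nickel column, and SDS-PAGE will show substantial contaminants. Desalting removes imidazole and most free nickel, while the no-enzyme blank accounts for the slow reduction of insulin by DTT alone.

The amount is also adequate for practice. At about 13 kDa, 100 µg is roughly 8 nmol, enough for around twenty 200 µL reactions at 2 µM.

I see little risk of the construct or induction leaving her short of active protein, and nothing there is worth changing. She can go ahead as drafted.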